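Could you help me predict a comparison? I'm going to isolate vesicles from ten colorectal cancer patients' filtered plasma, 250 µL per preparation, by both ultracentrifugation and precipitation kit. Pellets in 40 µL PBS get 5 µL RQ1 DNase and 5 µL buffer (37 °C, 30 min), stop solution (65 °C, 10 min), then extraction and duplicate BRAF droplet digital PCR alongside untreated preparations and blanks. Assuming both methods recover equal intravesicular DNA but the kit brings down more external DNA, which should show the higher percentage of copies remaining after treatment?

Your percentage is internal DNA plus surviving external DNA, divided by the untreated total. With equal internal DNA, the kit's extra external DNA enlarges its denominator.

The main thing that might not cancel is digestion efficiency. Kit pellets carry more polymer and plasma protein, which could shield DNA. For illustration, take 20 internal copies, with 20 external copies after ultracentrifugation and 180 after precipitation. Complete digestion leaves 50% and 10%. To erase that gap, about 45% of the kit's external DNA must survive. With roughly five units of enzyme against nanograms of DNA, that seems unlikely in a well-dispersed pellet, though some shielding could narrow the gap. The salt in PBS slows DNase too, but equal fractional survival in both preparations preserves the ranking.

Your treated samples also receive heat and stop solution, which could alter recovery relative to untreated ones. However, EGTA is added before heating and restrains the enzyme as vesicles become leaky, so a large method-specific loss is unlikely.

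I would expect ultracentrifugation to show the higher percentage remaining, with similar absolute protected copy numbers from both methods. Resuspend the kit pellets thoroughly and use total BRAF copies, mutant plus wild type, since counts from 250 µL will be low.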